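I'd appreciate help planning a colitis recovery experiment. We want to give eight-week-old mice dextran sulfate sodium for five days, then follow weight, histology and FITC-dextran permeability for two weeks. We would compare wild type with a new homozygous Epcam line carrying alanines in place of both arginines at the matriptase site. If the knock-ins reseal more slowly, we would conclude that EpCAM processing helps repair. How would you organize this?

Your proposed homozygotes would die before dosing. R80A/R81A mice have a severely leaky intestine and last about two to three weeks, much like Epcam knockouts. Their EpCAM looks normal in amount and membrane location, so blots and staining would falsely reassure you.

1. Build R80Q or R80L, keeping Arg81. Co-express it with matriptase and check cleavage against wild type. Consider a conservative change to the neighbor only if cutting remains efficient, and evaluate that allele afresh.
2. Set the first homozygotes beside wild-type littermates, Epcam knockouts and gut-specific matriptase knockouts. Record survival, with histology and permeability at about three weeks. Make sure these readouts distinguish the two knockouts, and abandon any allele that resembles Epcam loss.
3. Measure cleavage in the colon, including during recovery. Complete resistance in cultured cells does not guarantee it in tissue.
4. Move the schedule earlier. Single mutants live only two to three months, so your current recovery period would overlap their decline. Agree on humane endpoints and pilot a gentle dose.
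5. Include untreated, age-matched mice of each genotype. Single mutants already have colonic damage and a milder leak matching that of intestinal matriptase knockouts. Judge recovery against their own baseline and peak injury, and challenge the matriptase knockouts alongside them if their condition permits.

Is the single substitution certain to give you a clean answer? No. It avoids the early null-like disease and removes most of the excess cleavage caused by losing the inhibitor HAI-2, but that doesn't establish how it will perform after chemical injury. Existing damage could itself slow healing, and even a match to the matriptase knockout would not prove a shared mechanism.

Make R80Q, and commit to the full colitis cohort only if it passes the knockout comparison and your pilot can distinguish induced injury from its background disease.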